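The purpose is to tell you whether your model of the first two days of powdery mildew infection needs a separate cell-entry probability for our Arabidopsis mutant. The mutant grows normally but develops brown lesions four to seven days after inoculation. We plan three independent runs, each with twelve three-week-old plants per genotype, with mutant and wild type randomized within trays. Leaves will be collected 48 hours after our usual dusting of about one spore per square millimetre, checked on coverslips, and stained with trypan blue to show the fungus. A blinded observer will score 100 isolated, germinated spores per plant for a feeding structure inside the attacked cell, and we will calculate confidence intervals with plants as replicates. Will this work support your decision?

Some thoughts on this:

What I need for the model is the probability that a germinated spore enters the cell it attacks, and counting feeding structures at 48 hours measures that almost directly. My first question is whether the mutant's lesions could intrude. Browning at four to seven days may be preceded by subtler defence changes, but if those reduce entry, that is exactly the effect I want captured. Early cell death could hide a haustorium under trypan blue staining, yet it would need to be common at least two days before visible lesions to shift the estimate much. Nothing described suggests that.

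Spores might also influence one another, since an attacked cell can alter its neighbours' resistance. At one per square millimetre, the nearest spore is typically about half a millimetre away, or several epidermal cells. Only a small fraction of cells is attacked, and scoring isolated spores excludes clumps, so any remaining interaction should be slight. Finding 100 germinated spores takes a few square centimetres of leaf, which a three-week-old rosette can supply.

Could delayed entry pass for failed entry? Haustoria normally form within roughly the first day, so even a delay of several hours would leave ample time. A delay beyond 48 hours would amount to reduced entry within the period I am modelling anyway.

Then there is precision. With 100 spores, binomial error is at most five percentage points per plant. If biological variation raised the standard deviation to ten points, 36 plants per genotype would give a standard error of about 2.4 points for the difference, and a 95% interval of roughly five points either way. Randomizing within trays protects against uneven dusting, and three runs will show whether a difference recurs. That is tight enough to make a finding of little difference informative too.

Yes, I am confident this will support my decision between a shared and a separate entry probability. Please run it as you have described.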